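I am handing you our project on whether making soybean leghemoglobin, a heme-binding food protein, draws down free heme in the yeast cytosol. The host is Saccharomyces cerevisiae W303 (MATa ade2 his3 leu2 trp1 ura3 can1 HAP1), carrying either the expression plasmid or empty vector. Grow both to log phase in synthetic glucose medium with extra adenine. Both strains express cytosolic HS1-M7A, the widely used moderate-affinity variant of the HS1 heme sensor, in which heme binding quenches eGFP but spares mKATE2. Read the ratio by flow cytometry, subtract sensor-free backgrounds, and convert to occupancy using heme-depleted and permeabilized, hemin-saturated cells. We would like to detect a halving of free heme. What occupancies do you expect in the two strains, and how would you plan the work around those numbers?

My first instinct is to expect 20 to 50% occupancy with empty vector, because that is the range I know for cytosolic HS1-M7A. A halving of free heme would then take, say, 30% down to 18%, which cytometry should resolve. But that familiar range belongs to S288C-derived strains such as BY4741, so I need to ask whether it transfers.

The ade2 pigment could distort fluorescence, but extra adenine and background subtraction deal with that. Differences in sensor expression largely cancel in the ratio. The calibration endpoints should also be serviceable, although they only establish the scale and cannot put our cells in its useful middle.

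HAP1 is harder to dismiss. I know that S288C carries a transposon-damaged allele, whereas your W303 has the working heme-responsive regulator. It drives production of cytochromes, catalase and flavohemoglobin, all of which consume heme, and it also influences heme synthesis. Free heme is a small balance between supply and binding, so it could differ severalfold in this host. The extra demand makes me lean towards a lower pool, although the genotype cannot prove the direction.

What would that do to us? With simple one-site binding, halving free heme takes 5% occupancy to 2.6%, a change easily lost in calibration error. Near saturation things are little better, with 95% becoming about 90%. The largest response comes from starting near 60% and falling to about 43%. We could therefore get two indistinguishable strains even if leghemoglobin drains the pool substantially, and more replicates would be a poor remedy. If M7A is nearly empty, the tighter-binding parent HS1 may be the sensor that sits in range.

My tentative expectation is that M7A will read below about 10% with empty vector and between zero and 5% with leghemoglobin, too close to separate reliably. I would not size the study on those guesses or on the customary range. First calibrate M7A and parent HS1 side by side in empty-vector W303, then run the comparison with whichever lies nearer half occupancy, setting replication from that pilot's scatter between cultures.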